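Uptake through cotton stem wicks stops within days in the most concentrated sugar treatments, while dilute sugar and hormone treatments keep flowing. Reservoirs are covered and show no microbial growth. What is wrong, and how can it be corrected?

Most likely, the sugar is crystallizing along the wick and blocking flow, probably as water evaporates from the thread. At about 300 mM and above, this can happen even on wicks protected from drying. To confirm, look for stiff or sticky thread and rinse it with warm water, which should briefly restart flow.

Keep the concentration and feed through the leaf at the target node. Remove all but the two basal leaflets and immediately immerse the cut rachis (central stalk) in a 1.5 mL tube of solution. Keep it submerged and recut 0.5 cm after a week. This works in rose, so pilot it in other species, using the petiole for simple leaves.

Keep wicks, short, sleeved and sealed with Parafilm, for hormones and sugar up to 200 mM, and give each route its own controls. If a wick stalls without crystals, suspect viscosity and osmotic opposition, and raise the reservoir to about entry height, watching for leaks. Weigh reservoirs against a plantless blank to compare the doses actually delivered.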